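How can something happen and still go uncounted? In fungal mating tests, fusion is scored through colonies carrying markers from both parents. A mutant may fuse perfectly well and still produce few colonies, probably because the joined cells arrest or die. The test quietly requires growth as well.

In the fruit fly ovary, a fluorescent reporter is used to show where a genetic driver silences a gene. Cap cells, which support stem cells, lose the protein without lighting up. Probably the driver is strong enough there for silencing but too weak for visible fluorescence.

The mechanisms differ, but both readouts demand something that the activity itself does not.

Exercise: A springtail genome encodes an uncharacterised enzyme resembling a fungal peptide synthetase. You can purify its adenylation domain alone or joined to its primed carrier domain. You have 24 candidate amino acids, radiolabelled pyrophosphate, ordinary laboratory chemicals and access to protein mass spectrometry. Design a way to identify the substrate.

Solution: Ask what each assay requires beyond activation, since that is where positives get lost. The conventional choice, pyrophosphate exchange, labels ATP only if adenylation reverses. Activation matches fusion or silencing, while reversal matches growth or glowing. A functional fungal domain can yield no exchange, probably because it is effectively irreversible. The evidence is thin, and for an animal enzyme this is just a suspicion, but trusting a blank could make you abandon the correct substrate.

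Unlike fused cells, activation cannot be watched under a microscope, so capture its product. Run exchange first, and if it is silent, rescreen all 24 by hydroxylamine trapping before changing the construct or panel. This needs only the forward reaction. Combine 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine at pH 8 for 16 hours at 30 °C. With acidic ferric chloride, a substrate should exceed controls at 540 nm. Confirm by intact mass at about two equivalents of amino acid and ATP, since multiple loading can disguise the one-residue increase.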